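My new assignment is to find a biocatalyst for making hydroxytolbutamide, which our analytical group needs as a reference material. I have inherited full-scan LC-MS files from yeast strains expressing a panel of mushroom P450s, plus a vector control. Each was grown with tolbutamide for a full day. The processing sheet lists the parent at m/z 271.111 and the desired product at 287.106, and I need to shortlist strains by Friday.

The hydroxyl goes onto an aryl methyl, so my target is a primary alcohol left with live yeast all day. A productive strain might have lost it entirely to the acid, which aldehyde reductases will not bring back. That is only a possibility for tolbutamide, so I will extract 301.085 for the acid and 285.090 for the aldehyde alongside the alcohol. Strains with acid above the vector control, verified by fragmentation, stay on my list for shorter incubations. I will try microsomes before labeling any of the others inactive.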